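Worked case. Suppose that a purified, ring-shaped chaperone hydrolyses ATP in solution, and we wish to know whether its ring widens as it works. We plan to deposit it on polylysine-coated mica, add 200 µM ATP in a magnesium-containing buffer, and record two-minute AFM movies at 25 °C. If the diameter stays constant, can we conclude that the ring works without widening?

Activity is established here in free molecules, while shape is measured in bound ones. The two need not behave alike. A support that holds several parts of a molecule may prevent them from moving apart, and a highly charged support may alter how much ligand reaches them.

The ring could touch the positive coating through several subunits at once, and its ligand is negatively charged. Any resulting error would tend towards too little movement, making a flexible ring seem rigid. The ATP-gated channel P2X4 gives grounds for this suspicion. On polylysine its lobes separate over minutes and require about 1 mM ATP, while on KCl-treated bare mica they separate within seconds of photolysing 200 µM caged ATP. The coating is probably responsible, but the mechanism is unsettled, and the chaperone may behave differently. A constant diameter would therefore be inconclusive.

The check is to compare surfaces, keeping pH and ATP delivery identical. Treat uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into the chaperone's buffer, and adsorb the protein. If polylysine is masking a change, widening may appear on this surface, although bare mica could also restrain the ring, so a second negative result would not prove it rigid. For the final movies, use the weakest attachment that still permits imaging. Let the rings wander, locate them in each frame, and measure aligned averages of about ten at matched times after ATP arrives.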